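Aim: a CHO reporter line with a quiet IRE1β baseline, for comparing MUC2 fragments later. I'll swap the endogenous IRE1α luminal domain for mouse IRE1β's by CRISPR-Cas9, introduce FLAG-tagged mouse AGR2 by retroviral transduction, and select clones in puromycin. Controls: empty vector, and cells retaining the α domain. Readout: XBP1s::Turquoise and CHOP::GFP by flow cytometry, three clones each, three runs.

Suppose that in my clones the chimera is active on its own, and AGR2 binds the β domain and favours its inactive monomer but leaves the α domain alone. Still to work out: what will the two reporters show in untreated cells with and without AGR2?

Let's follow each reporter back to its sensor. The chimera keeps IRE1α's kinase and RNase, so if the β luminal domain activates it spontaneously, we get XBP1 splicing and Turquoise without adding a stressor. CHOP::GFP mainly reports the PERK branch, which we haven't altered. When AGR2 draws the chimera towards inactive monomers, splicing should fall with no direct effect on CHOP.

Now we ask what else differs between AGR2 and empty-vector cells. Both undergo transduction and selection, but only one makes an extra ER protein, which could burden folding or assist it. To explain a large Turquoise drop, that general effect would have to relieve substantial existing stress. Here the activity comes from the chimera itself, and a small soluble protein is unlikely to add much burden either. CHOP::GFP and the α-domain cells would reveal a sizeable general effect.

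We also can't assume that optical background cancels. Bright Turquoise can spill into the GFP channel, so lowering it could make CHOP appear to fall too. With separate violet and blue excitation and single-colour compensation, that error should be small. Finally, Turquoise made before AGR2 arrived could mask repression for a few days, but growing clones takes many divisions and will dilute it away.

So in untreated chimera cells, with no vector or with empty vector, we expect high XBP1s::Turquoise and low, roughly basal CHOP::GFP. With AGR2, Turquoise should drop markedly towards the parental baseline while GFP stays about the same, moving the population along just one axis. How far it drops will depend on each clone's AGR2 level. Cells retaining the α domain should stay low for both reporters, with or without AGR2. That gives us the quiet baseline, and for the MUC2 comparison we should choose clones that are quiet but still inducible.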